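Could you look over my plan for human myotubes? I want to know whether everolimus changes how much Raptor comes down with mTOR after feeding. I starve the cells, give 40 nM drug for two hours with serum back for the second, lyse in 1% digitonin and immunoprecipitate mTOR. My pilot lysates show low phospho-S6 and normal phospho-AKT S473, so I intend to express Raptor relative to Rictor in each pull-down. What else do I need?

A pull-down measures associations that survive extraction, whereas phosphorylation reflects kinase activity, phosphatases and feedback. The two can disagree. About two hours of everolimus can lower recovery of Rictor as well as Raptor while S473 stays normal. If both fall, dividing Raptor by Rictor could erase your effect, so changing that denominator matters most.

1. Prepare starved, refed vehicle and refed drug cultures. Feeding can itself raise Rictor recovery, so the starved sample helps separate a blocked rise from loss of existing complexes.

2. Starve for twelve hours if your myotubes tolerate it. Add drug for the last hour and keep it through one hour of refeeding. AKT responds within minutes, but complexes can take the full hour.

3. Blot the precipitates for mTOR, Raptor and Rictor. Measure phospho-S6 and phospho-AKT in the same lysates.

4. For each partner, calculate relative recovery as (partner / precipitated mTOR) with drug, divided by the same ratio with vehicle. Be prepared for both values to fall below one.

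5. Use at least four matched biological replicates, since a single blot can easily miss a change of a quarter.

6. Confirm with reciprocal pull-downs, read on denaturing blots to help exclude epitope masking during detection.

7. Add an ATP-competitive inhibitor such as sapanisertib at the lowest dose that suppresses substrate phosphorylation. This tests whether kinase inhibition alone explains the loss. It may suppress phospho-AKT while leaving recovery intact.

If Rictor falls, report reduced recoverable association. That alone does not establish lost mTORC2 signaling or dissociation in living cells, because weakened complexes may separate during lysis. The mechanism is unresolved, and the detailed evidence is limited to one mouse fibroblast line in digitonin, so let these controls establish what happens in myotubes.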